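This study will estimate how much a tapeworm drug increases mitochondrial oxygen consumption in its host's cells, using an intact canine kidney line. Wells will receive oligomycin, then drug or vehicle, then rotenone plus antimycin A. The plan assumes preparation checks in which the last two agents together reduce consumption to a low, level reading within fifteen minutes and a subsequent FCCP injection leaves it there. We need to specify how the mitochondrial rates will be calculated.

Oxygen consumption remaining after inhibitors is non-mitochondrial provided that respiration has really stopped. That condition can fail in intact larval tapeworm cells, where limited evidence shows respiration continuing through rotenone and antimycin A. Here the cells are mammalian, and their low plateau, which FCCP cannot raise, demonstrates the block. We will therefore keep that inhibitor dose, average each well's readings from fifteen minutes onward, and subtract this value from its earlier rates. We will report the corrected rates for drug and vehicle as mitochondrial respiration.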